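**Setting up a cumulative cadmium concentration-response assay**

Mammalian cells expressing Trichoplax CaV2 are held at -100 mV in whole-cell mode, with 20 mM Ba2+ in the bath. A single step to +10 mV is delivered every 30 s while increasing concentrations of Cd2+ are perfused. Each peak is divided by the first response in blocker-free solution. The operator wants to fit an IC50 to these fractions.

An immediate fit would probably overstate the blocker's potency. This channel's Ba2+ current falls over successive pulses with no blocker present, and the assay would count that fall as inhibition. Extending the rest to 60 s does not remove it.

**Fix:** Repeat the assay with a 50 ms prepulse to -200 mV leading directly into every +10 mV step, including baseline and washout sweeps. Keep the 30 s rests at -100 mV. Obtain several matching baseline peaks before adding Cd2+, and normalize to their mean.

**Check:** Run blocker-free series as long as the assay, with and without the prepulse. Peaks plotted against sweep number should form a flat line with it. Follow the leak as well, since such a negative voltage can damage the seal. Hyperpolarization may itself influence block, so use one waveform throughout and report it with the IC50.

**If the decline continues:** Loss that persists with the prepulse, or also appears in Ca2+, probably reflects something else, such as ordinary rundown or worsening access.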